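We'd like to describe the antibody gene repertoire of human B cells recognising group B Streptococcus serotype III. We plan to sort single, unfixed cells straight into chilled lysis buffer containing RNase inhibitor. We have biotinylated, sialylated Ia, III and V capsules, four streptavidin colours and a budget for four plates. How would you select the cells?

Reply: RNA decay is the usual fear, but your collection method already guards against it. The weak point is that one selection rule decides whose properties get described. Whenever another population meets such a rule, its traits are attributed to the target. Mouse colon macrophages that pass the dendritic cell gates, for example, distort the apparent functions of sorted dendritic cells.

Your bait also catches B cells whose antibodies may have nothing to do with it, probably because their Siglec receptors bind sialic acid. Their sequences would use up wells and could make the response seem more diverse than it is. Dumping monocytes, adding a streptavidin decoy or labelling in two colours won't remove them.

Incubate with unlabelled anti-Siglec-9 at 10 µg/mL before the multimers. Timing isn't established, but try 15–20 minutes on ice without washing. Include all three serotypes, each with its own colour pair, even though you want only III. Sort cells that show both III colours and are negative for the other two.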